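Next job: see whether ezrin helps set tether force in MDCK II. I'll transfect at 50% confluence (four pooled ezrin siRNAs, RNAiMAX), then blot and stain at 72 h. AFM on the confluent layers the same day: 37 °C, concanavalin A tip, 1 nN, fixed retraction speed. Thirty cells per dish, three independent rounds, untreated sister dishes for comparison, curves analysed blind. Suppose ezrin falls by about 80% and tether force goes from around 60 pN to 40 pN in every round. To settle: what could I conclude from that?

Let's list what separates our dishes besides ezrin. One set received lipid and foreign RNA, and the untreated sisters can't cancel that. Could it take us from 60 to 40 pN? Apparent tension scales with force squared, so at constant bending stiffness we would need transfection alone to cut tension by roughly 55%. After 72 hours of growth and membrane turnover, an ordinary RNAiMAX dose is unlikely to do that in a healthy layer. If transfection had delayed confluence or damaged junctions it could matter, but we should see that in our staining.

The siRNAs could also silence other genes. Pooling four dilutes each sequence's off-target effects, and we would need an accidental hit that happens to mimic the loss of a major membrane-actin linker. That is possible, but much less likely than the direct explanation.

What about errors we assume will cancel? With a shared calibration, a spring constant error drops out of the ratio. Viscous drag needn't cancel even at fixed speed, because removing linkers can ease membrane flow into the tether. That would still be an ezrin effect on tether force, though it limits our conversion to static tension.

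So we can reasonably conclude that ezrin helps set apical tether force in MDCK II, with an 80% depletion lowering it by about a third, most likely through weaker membrane-cortex attachment. A non-targeting siRNA and a rescue would firm up specificity, and we'd expect them to support that reading. We shouldn't call the remaining 40 pN ezrin-independent, since about a fifth of the protein remains.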